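A hasty reader would conclude that one binding site for the stress signal ppGpp on bacterial RNA polymerase matters little, since its traditional mutant survives DNA damage fairly well. Yet that mutant keeps most contacts with the signal's base and may still bind it. Removing those contacts makes cells far more sensitive.

Plant engineers meet something similar when they silence a gene with a decoy start codon that sends ribosomes into the wrong reading frame. Protein still appears at rest, probably because some ribosomes slide past. In both cases, a partial obstacle is easily mistaken for a complete one.

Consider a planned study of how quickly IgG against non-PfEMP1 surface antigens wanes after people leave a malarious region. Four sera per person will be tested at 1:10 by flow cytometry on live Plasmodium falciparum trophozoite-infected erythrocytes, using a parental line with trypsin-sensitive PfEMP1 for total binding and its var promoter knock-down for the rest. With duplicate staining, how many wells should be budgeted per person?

The count depends on letting a suppressed gene stand for an absent product. Whatever escapes suppression is then credited to something else. Like the mutant pocket and the decoy, the knock-down appears incomplete, and roughly half the IgG it binds probably recognises PfEMP1. The decay curve would start about twice too high and blend two responses that may wane at different rates.

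Unlike those cases, this one needs no redesign, because the remnant is exposed on the cell surface. Incubate both lines in PBS with or without 10 µg/mL TPCK-trypsin for 15 minutes at 37 °C, add inhibitor and wash. This dose removes PfEMP1 while reportedly sparing RIFINs, which are cleaved at 1 mg/mL. Follow decay in the background-corrected signal of the trypsinized knock-down, or of a matched SBP1 trafficking knockout if one is available. For the trypsin design, four sera on four preparations in duplicate require 32 wells per person, plus malaria-naive controls for each preparation.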